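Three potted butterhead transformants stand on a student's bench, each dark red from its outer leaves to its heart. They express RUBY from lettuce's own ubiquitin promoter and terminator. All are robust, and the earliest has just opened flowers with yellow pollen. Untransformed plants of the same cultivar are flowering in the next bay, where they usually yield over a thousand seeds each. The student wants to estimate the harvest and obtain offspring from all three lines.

**1. How much selfed seed should she expect?**
She should allow for 0–50 per plant. Such intense RUBY color apparently brings male sterility, which vigor and pollen color do not reveal. The range is tentative, so she should count filled seed.

**2. What should she do today?**
She should start dabbing wild-type pollen onto the red plants' stigmas, tagging heads for harvest in about two weeks. They remain usable mothers and may give tens of offspring.

**3. What if she needs more seed?**
She should express RUBY more weakly, using the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.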